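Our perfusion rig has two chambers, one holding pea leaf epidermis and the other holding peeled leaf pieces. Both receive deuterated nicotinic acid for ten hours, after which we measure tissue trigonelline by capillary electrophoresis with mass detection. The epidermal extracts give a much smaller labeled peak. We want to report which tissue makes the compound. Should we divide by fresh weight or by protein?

With either denominator, you could report poor synthesis when the real difference is poor retention. Detached lupin epidermis loses almost all its alkaloids within hours in liquid, even though it produces them. That does not establish the same for pea, so measure unlabeled trigonelline in fresh and perfused strips. Collecting the outflow will miss anything that was broken down.

Move the separation to the end. Deliver the tracer through the petiole of an intact detached leaf, with parallel leaves on unlabeled precursor. Sample at least three leaves per point, starting with 0, 6, 10, 18 and 24 hours. Only then peel them, and snap-freeze each fraction.

Normalize to fresh weight and an internal standard. Follow both labeled trigonelline and its percentage of total trigonelline, bearing in mind that small existing pools label faster. The producer should generally pull ahead on both. Measure labeled nicotinic acid too, in case that tissue just received more. Rapid import can mimic this pattern, so seek independent support from mass spectrometry imaging at early times.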